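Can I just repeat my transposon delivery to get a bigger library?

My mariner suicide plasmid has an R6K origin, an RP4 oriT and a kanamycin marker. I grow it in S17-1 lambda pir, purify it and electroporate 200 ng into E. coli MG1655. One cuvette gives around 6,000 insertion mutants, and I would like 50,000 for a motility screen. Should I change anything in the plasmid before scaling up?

Keep the plasmid and scale up. Vectors like yours can lose yield during conjugation, when excess RP4 donors repeatedly mate with recipients and kill them. That is when adding the entry-exclusion gene trbK to the delivered DNA helps. You are electroporating purified DNA, so your cells never meet a donor and trbK would have nothing to prevent. Run about ten separate electroporations under your current conditions, keep recovery short to limit sibling colonies, then select and pool. That should give roughly 60,000 colonies, whose diversity you can confirm by junction sequencing.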